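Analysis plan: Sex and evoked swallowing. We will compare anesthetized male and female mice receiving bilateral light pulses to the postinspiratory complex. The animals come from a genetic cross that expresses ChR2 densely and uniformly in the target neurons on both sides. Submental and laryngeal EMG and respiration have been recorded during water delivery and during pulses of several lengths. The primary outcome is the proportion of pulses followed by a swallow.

Standard scoring accepts a swallow-like burst on both channels, which can overcount when opsin expression is sparse and uneven. Limited evidence suggests that such animals can produce paired bursts that peak first in the larynx and last only while the light is on. Our cross gives dense, uniform expression, and illumination is bilateral, so that condition does not apply. We will therefore use standard scoring.

A reader blind to sex will label each trial as swallow, laryngeal activation, or no response, using the animal's water swallows as a visual reference. Smaller or briefer swallows will be accepted, since light often evokes them. Trials obscured by artifact will be excluded and tallied.

For each mouse, we will report swallows divided by usable pulses. Sexes will be compared by mixed logistic regression, with mouse as a random effect and pulse length and respiratory phase as covariates. Phase is included because swallows are likeliest during inspiration and just afterward. No additional response class or grouping by expression is planned.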